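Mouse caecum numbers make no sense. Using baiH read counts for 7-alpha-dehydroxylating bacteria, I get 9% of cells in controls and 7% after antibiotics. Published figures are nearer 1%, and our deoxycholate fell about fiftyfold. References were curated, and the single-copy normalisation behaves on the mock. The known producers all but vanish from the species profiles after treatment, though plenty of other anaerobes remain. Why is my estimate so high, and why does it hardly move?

You're most likely counting baiH homologues. BaiH belongs to a widespread family of flavin oxidoreductases, so short reads from relatives in surviving anaerobes can match even a curated database when it offers nothing closer. That background would hide the loss of a real 1%, and your mock only validates the normalisation.

1. Count baiE and baiCD separately and check coverage across the bai operon. Producers need all three genes, so normalised abundances and taxa should agree, and all should collapse after treatment. Distrust lineages lacking baiE, since baiCD can share baiH's false matches.
2. Search a few hundred baiH reads from treated mice against UniRef. Better matches to other reductases would confirm the background.
3. Add those proteins and BaiCD as decoys, keeping only reads that clearly favour BaiH. Start near 80% amino acid identity, checking that known mouse producers still pass and baiH approaches baiE.

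If background persists, report each gene's estimate alongside the summed abundance of operon-carrying species. Meanwhile, trust the deoxycholate and species profiles.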